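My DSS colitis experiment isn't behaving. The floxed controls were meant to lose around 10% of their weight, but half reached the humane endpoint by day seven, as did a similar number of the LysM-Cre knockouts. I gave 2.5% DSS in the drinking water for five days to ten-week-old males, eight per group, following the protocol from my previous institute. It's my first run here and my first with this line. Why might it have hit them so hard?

Most likely 2.5% is simply too much under your new conditions. DSS doses transfer poorly between institutes, and with both genotypes hit, the deletion is unlikely to be the cause.

- Microbiota is my first suspect, since it strongly affects severity. Ask a local group what dose they use and check the room's health report, including Helicobacter.
- DSS potency varies by lot and supplier. Confirm that yours is 36 to 50 kDa, recheck your weighing, and reserve one lot for the study.
- The line's background may be more sensitive than your old mice. Check the strain and substrain, with a SNP panel if the records are vague.

Before repeating, pilot 1%, 1.5% and 2% for five days in three or four floxed males each, following them to day ten or twelve. Add vendor B6 males at 2% if you can: similar severity points to the DSS, while much milder disease points to your colony's flora or background. Weigh and score daily, twice daily once they decline, as weight usually keeps falling for two or three days after withdrawal. Measure water intake too.

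Choose the dose giving about 10% loss, or shorten exposure to four days if all are too harsh. Then use co-housed littermates spread over several cages. Don't write off the knockout yet, because disease this severe could hide a difference in either direction.

If the line stays unusually sensitive and flora and background don't explain it, compare the target protein in Cre-negative flox/flox and wild-type littermates, since a floxed allele occasionally impairs the gene even without Cre.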